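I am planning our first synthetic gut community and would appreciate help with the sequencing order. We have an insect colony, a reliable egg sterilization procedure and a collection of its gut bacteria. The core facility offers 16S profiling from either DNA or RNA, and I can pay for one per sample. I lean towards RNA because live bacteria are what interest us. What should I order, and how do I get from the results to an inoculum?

Order DNA. Although it includes dead cells, it is the safer default for a mixture made by cell number. RNA weights each organism by its ribosome content, which can magnify the commonest taxon or promote a different one. Those ratios matter: identical strains may sustain insects when mixed from a DNA profile yet give poorer survival than germ-free rearing when mixed from RNA.

1. Submit bead-beaten extracts of replicate gut pools.
2. Choose host isolates of the main genera and rescale their mean abundances to total 100%. Add members if the largest share far overshoots its surveyed range.
3. Take the overall dose from plate counts of the insects' natural food.
4. Grow each strain alone, match viable densities in nutrient-free buffer, and blend by those percentages.
5. Measure survival and weight per dish alongside natural-community and germ-free controls.
6. Culture survivors' guts, and cut back the dominant strain first if performance lags.

Few recipes have been tested and reports are mixed, so let those controls decide whether this holds for your species.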